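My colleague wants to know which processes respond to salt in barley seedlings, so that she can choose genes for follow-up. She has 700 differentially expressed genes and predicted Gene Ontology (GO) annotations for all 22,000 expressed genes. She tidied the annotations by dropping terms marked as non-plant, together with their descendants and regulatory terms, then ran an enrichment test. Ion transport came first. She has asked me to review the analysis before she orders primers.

Rebuild the allowed terms from experimental annotations across all green plants before choosing any genes. Some terms curated in plants descend from, or regulate, processes defined around animals. Her cleanup removes those, and a deleted term can never appear enriched, however sensible the remaining results look.

1. Extend the experimental terms with those restricted to plants, then add every ancestor, noting what brought it in.
2. Inspect the evidence for each taxon conflict. Retain true plant processes, remove annotations that look computational despite a manual code, and regenerate the ancestors.
3. Search the exclusions for valid but unannotated functions. Halotropism matters for a salt experiment and may need adding by hand.
4. Move each excluded prediction to the most specific allowed ancestor along each upward path, saving the original.
5. Repeat the enrichment test, applying the same mapping to the 700 genes and the background.

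How often such conflicts occur is unmeasured, so she should count them in her release and compare the two rankings. Any candidate chosen through a replacement term rests on a hypothesis about its function.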